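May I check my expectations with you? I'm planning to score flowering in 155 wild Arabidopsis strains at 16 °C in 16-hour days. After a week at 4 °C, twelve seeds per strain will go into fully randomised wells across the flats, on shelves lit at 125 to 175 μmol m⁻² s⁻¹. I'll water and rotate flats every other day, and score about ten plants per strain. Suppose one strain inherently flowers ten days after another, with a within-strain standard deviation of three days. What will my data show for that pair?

The quantity to follow is each plant's time to flowering, from imbibed seed to strain mean. The week at 4 °C breaks dormancy and helps synchronise germination. It is much shorter than the several weeks usually needed for substantial vernalization, so it should do little to erase a difference between strains. Any remaining germination lag would enter the count, but is likely to be only a day or two.

The seedlings then meet an uneven environment. Light varies by 40% from the dimmest to the brightest position, and temperature and moisture will vary somewhat too, which could plausibly shift a stationary plant by a few days. To create or hide a ten-day gap, however, most plants of one strain would have to occupy persistently better positions than those of the other. Full randomisation scatters each strain across the flats, and rotation every other day averages exposure further. Position therefore contributes a little scatter, with no systematic advantage to either strain.

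Next, twelve seeds become about ten scored plants. Losses would bias the mean if they were tied to flowering time, chiefly if scoring stopped before the latest plants flowered. Ordinary germination failures and seedling deaths have little such connection, and even losing the latest two of twelve would shift a mean by only about a day.

Finally, a standard deviation of three days among ten plants gives each mean a standard error of about 0.95 days, and the difference a standard error of about 1.3 days.

The data should thus show the later strain flowering about ten days after the earlier one, with the observed gap falling between roughly seven and thirteen days in 95% of such experiments. An occasional individual may overlap with the other strain, but the means will be clearly separated, by around seven standard errors.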